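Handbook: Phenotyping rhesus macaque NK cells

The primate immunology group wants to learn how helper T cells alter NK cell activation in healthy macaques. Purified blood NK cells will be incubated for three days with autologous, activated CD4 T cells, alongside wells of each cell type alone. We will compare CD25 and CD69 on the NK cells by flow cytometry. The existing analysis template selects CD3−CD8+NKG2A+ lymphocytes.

A marker on a cell's surface need not have been made by that cell. Human NK cells can take CD3 from activated CD4 T cells during contact and stain weakly for CD4. If macaque cells do likewise, the template would probably remove the responders you want to measure.

1. Load NK cells with a tracking dye before combining the populations, including NK-only controls. This records their origin independently of surface staining.
2. Break up conjugates with EDTA and pipetting, then gate live singlets, so attached T cells do not supply activation markers.
3. Select dye-positive cells, allowing for division, and confirm NKG2A. Most macaque blood NK cells lack CD56.
4. Inspect CD3 and CD4 last, keeping everything clearly dimmer than T cells in the same well. A fluorescence-minus-one cutoff would reject NK cells carrying acquired protein.
5. Measure CD25 and CD69 across this whole population, and report 1 − (template count/inclusive count) per animal to show what exclusion would cost.
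6. Examine sorted CD3-dim cells under a microscope to confirm that they are single, labelled cells. The human evidence is limited, and its extension to macaques needs this check.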